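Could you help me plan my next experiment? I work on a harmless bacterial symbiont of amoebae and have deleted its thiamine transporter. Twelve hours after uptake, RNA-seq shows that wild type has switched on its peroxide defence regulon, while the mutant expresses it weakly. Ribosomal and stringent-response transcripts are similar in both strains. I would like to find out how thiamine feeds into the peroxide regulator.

First find out whether your mutant can switch on anything at twelve hours. A quiescent cell misses whatever wild type induces, and its ribosomal and stringent-response transcripts can look normal because RNA-seq reports proportions, not ongoing synthesis.

Give both strains anhydrotetracycline-inducible GFP and confirm induction in broth. Then pulse separate amoeba cultures soon after uptake and at twelve hours, each with vehicle controls. Use the shortest pulse that clearly lights up wild type. Count all bacteria with an independent label, set the GFP threshold from vehicle, and divide positive cells by total cells for each biological replicate. Plate parallel samples, since dead bacteria are also dark.

If the mutant responds early but falls silent later, while remaining viable and while wild type still responds, it has become quiescent. If its late response holds, investigate the regulator or differences in the local environment. If wild type stays dark, the test tells you nothing.

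Evidence for this behaviour comes from one species in macrophages, so it is only a possibility in amoebae. For now, report reduced regulon expression.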